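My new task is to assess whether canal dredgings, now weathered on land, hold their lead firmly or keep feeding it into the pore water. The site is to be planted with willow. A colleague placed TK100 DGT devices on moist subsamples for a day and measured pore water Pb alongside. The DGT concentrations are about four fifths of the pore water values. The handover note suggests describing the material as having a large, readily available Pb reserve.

Numbers like these arise when Pb diffuses through a gel onto the resin and the solids replace some of what was removed. With TK100, protons also travel outward as cations bind. They can apparently liberate Pb that would otherwise stay sorbed, so my 0.8 may be partly the device's own doing. In soils the inflation can be around three- to tenfold, which would overturn the suggested description. I don't know its size in dredgings.

I'll therefore set Chelex and TK100 devices on identically prepared subsamples. From each recovery-corrected mass M, I'll get cDGT = MΔg/(DAt), using diffusion layer thickness, diffusion coefficient, window area and exposure time, then divide by pore water Pb. If Chelex comes out clearly lower, its ratio is my answer, and something near 0.2 would mean weak replenishment. For now, 0.8 is only a ceiling.

Checking pH at the device face against the bulk material, along with acid buffering, will help test the explanation. Willow roots might also acidify their surroundings, but TK100 hasn't been validated as a mimic of roots.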